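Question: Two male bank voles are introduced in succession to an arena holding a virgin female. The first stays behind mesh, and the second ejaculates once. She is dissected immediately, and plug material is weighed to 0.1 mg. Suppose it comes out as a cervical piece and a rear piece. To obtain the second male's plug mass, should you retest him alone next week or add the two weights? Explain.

Model answer: Loss of the plug over time is no concern, because recovery is immediate.

Two pieces following exposure to two males raise a question of attribution, as combined deposits can fracture without regard to source. After a bank vole double mating, the cervical piece may contain both ejaculates, so allocating by position understates the second male's plug, and neither male's mass can be recovered by weighing.

For that to happen, both males must deposit something. Here the first never leaves the mesh compartment and the female has not mated before, so all the material is the second male's, however it breaks.

Add the two weights and assign the total directly to him. Retesting would use another female to replace a measurement that is already valid.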